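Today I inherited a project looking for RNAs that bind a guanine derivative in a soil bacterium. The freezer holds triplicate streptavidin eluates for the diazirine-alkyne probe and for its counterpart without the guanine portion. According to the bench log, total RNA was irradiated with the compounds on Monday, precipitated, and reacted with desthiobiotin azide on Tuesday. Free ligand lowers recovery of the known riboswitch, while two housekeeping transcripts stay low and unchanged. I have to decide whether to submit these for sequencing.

I should submit the eluates as they are and test the probe against its ligand-free counterpart in the usual way. I would worry if desthiobiotin had been on the probe during irradiation, because weak contacts from the tag or linker can then become permanent and swamp the target despite good competition. Here the light came on Monday and the tag on Tuesday, so those contacts could not have been photocrosslinked. Nothing needs redesigning. I will shortlist transcripts with log₂ fold change above 0.5 and adjusted p below 0.05, then confirm them with free ligand.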